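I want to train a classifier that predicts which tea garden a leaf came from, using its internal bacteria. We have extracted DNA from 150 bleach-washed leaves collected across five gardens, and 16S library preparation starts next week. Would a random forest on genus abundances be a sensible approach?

Yes, provided organelle reads don't crowd out your predictors. First sequence a few extracts using chloroplast-discriminating 799F/1193R primers, removing the longer mitochondrial product by size. Success varies between labs, leaving anywhere from almost no plant reads to over 90%, so count yours.

If tea still dominates, add blocking oligos with 3′ C3 spacers to the first PCR. They should match the remaining organelles' rRNA genes exactly and bacteria poorly. Confirm enrichment and look for lost taxa against unblocked libraries, then prepare all your training and test samples the same way.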